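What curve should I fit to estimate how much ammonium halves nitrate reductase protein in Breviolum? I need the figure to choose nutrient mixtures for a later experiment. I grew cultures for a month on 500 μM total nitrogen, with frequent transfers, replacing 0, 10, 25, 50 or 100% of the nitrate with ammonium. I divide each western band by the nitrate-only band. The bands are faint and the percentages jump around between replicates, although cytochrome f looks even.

These bands record the cells' recent nitrogen history as well as their current medium. Nitrate reductase accumulates strongly when starved cells regain nitrate, but after a month of steady supply it can be near the detection limit even without ammonium. You are probably dividing noise by noise, which no curve will repair. You need a strong signal for ammonium to suppress.

1. Start with at least three independent cultures growing exponentially on nitrate, and set aside a replete pellet from each.
2. Transfer them to nitrogen-free medium for four days, then collect the depleted baseline. Timings are known for few strains, so first check that yours gives a low baseline and a repeatable rise.
3. Split each culture among your five mixtures, keeping total nitrogen at 500 μM, plus a flask without nitrogen. Keep all ammonium out of the nitrate-only reference.
4. Light them at about 150 μmol photons per square metre per second, since induction is weaker in darkness.
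5. Harvest at three and six hours and process straight away. The band can vanish within hours once nitrate is gone.
6. Include purified plant enzyme and an induced extract on every gel. If the plant lane fails, fix the blot. If only the algal control fails, examine induction, extraction and antibody recognition. Verify the band by peptide competition or mass spectrometry.
7. Calculate R as the background-corrected band near 110 kDa divided by cytochrome f near 32 kDa. For each culture and time, calculate 100 × R(mixture) / R(nitrate only).
8. Plot that percentage against the ammonium share, interpolate where it crosses 50%, and report the spread among cultures. Expect an equal mixture to remove most of the induction, so put any extra doses below that.

The result describes suppression of freshly induced protein and may not apply to long-term growth. Antibodies also detect inactive enzyme, and your faint month-old cultures may be assimilating nitrate perfectly well. If the later experiment depends on actual nitrate use, check your chosen mixtures with an activity assay or labelled nitrate.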